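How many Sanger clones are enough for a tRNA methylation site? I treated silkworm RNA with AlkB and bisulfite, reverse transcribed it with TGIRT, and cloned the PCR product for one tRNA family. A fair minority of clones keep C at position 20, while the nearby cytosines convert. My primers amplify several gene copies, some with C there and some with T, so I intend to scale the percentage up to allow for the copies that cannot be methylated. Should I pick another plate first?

The copies with T at position 20 are what matter here. Their transcripts may carry a modified uridine, probably acp3U, which resists AlkB and often makes TGIRT insert G. The resulting clone has a perfectly clean C peak, so another plate would only reproduce the error.

Retention is roughly f·m + (1−f)·e, where f is the C-encoding transcript share, m its conversion-resistant fraction, and e the rate at which U-encoding transcripts read as C. Your scaling assumes e is zero and otherwise inflates the artefact.

Clone untreated and AlkB-only material instead. Identify each clone's gene by differences elsewhere, never by position 20, and estimate f and e from the AlkB-only set. If the copies are indistinguishable, look for AlkB-resistant mismatches in a family encoding only U there.

Then sort your bisulfite clones using differences that survive conversion. Claim m5C only if C-encoding clones retain C, or overall retention clearly exceeds (1−f)·e. Failing that, report likely misincorporation at a modified uridine, whose identity would need something like mass spectrometry to confirm.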